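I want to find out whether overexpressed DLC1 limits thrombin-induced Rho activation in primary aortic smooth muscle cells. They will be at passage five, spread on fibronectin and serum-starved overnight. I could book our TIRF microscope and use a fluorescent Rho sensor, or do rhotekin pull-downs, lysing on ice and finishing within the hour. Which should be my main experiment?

Best answer: People often fear that GTP will hydrolyse during a pull-down, but your quick, cold handling is the standard protection.

I would think harder about testing a localised protein with a readout that has no spatial resolution. A large change in a minority of the material scarcely registers when the majority stays as it was. Drug formulators face something similar when average particle size holds steady in a suspension that is growing occasional large needles. They need microscopy to see it.

DLC1 associates with adhesions, so your minority could be Rho on the underside of the cell. Extracting it with all the other Rho would shrink the apparent inhibition, perhaps to nothing.

I would book the microscope. In primary endothelial cells, DLC1 can block the basal Rho response to thrombin with no drop in overall RhoA-GTP. Smooth muscle may or may not behave that way, so test it. Use dT-2xrGBD, whose recruitment reports endogenous active Rho, and compare DLC1 with both GFP and a catalytically dead mutant. Collect TIRF images at 10-second intervals and normalise each cell to its 3-minute baseline. Track the footprint too, since contraction alters intensity. Run a pull-down alongside: if inhibition is local, basal recruitment should disappear while bulk activation survives.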